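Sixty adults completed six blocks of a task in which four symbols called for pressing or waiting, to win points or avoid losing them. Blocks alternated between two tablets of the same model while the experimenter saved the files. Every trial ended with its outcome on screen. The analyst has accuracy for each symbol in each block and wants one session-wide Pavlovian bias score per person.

A hasty correction for the alternating blocks would remove an inflation that never occurred. Measured bias can rise when some blocks withhold feedback, because pressing falls mainly for loss cues. Here every outcome appeared, so the ordinary derivation holds.

Reward cues encourage pressing, giving an accuracy advantage of go-to-win minus go-to-avoid. Loss cues encourage waiting, giving an advantage of nogo-to-avoid minus nogo-to-win. Adding them yields:

Bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

Average each person's four accuracies across all six blocks and apply the formula.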